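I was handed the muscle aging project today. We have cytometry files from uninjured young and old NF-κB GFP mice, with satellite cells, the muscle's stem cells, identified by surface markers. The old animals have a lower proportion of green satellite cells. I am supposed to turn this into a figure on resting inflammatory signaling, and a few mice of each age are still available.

These files only count cells that are both bright enough and still satellite cells. Signaling could be higher with age if weak activity goes unseen and strong activation drives differentiation out of my gate. That is an unproven explanation from blood stem cells, so I need to check it here. I will build the figure on phospho-p65 and endogenous target transcripts in fresh cells, claiming a decline only if those fall. Before interpreting GFP, I will test its induction with TNF and compare self-renewal of sorted positive and negative cells at both ages.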